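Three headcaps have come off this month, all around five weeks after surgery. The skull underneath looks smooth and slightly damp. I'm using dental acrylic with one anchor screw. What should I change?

Most likely the cement never bonded well to the bone. Plain dental acrylic holds mainly by mechanical grip, and a smooth, damp skull suggests that fluid and soft tissue have crept underneath, leaving one screw to take the load. I'd change the skull preparation, use an adhesive base layer and add a second screw.

Scrape away all the periosteum, clean briefly with 3% hydrogen peroxide, rinse with saline and stop every bleeding point. Score a crosshatch with a scalpel, then dry the bone until it is matt and stays that way for a minute. Secure the skin edges with a little tissue adhesive so they can't weep onto it.

Cover the exposed skull with C&B Metabond or Super-Bond, following the kit's etching instructions, and let it set before building up with acrylic. Chilling the mixing dish buys working time. A light-cured adhesive such as OptiBond under flowable composite is a good, faster alternative. Keep the footprint wide, the cap low and the cement off skin and muscle, where movement opens the margin.

Use two screws for a mouse or four for a rat, spread across different skull plates so the cap can't pivot. Drill slightly undersized holes with light pressure and pauses, since overheated bone resorbs and releases the screw weeks later.

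Look at the failed caps before your next surgery. A clean underside or a film of tissue fits poor bonding. Pus, odour or soft, pitted bone suggests infection, which calls for a review of asepsis with your vet. Attached bone fragments suggest force, so check for snagging on hoppers and shelters, and support the cap when connecting anything.

Check the remaining animals twice weekly for gaps or rocking, and have the vet see any with a loose or lost cap promptly. Cementing over a damp gap rarely holds and can seal in infection.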